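Skimming, I'd have concluded that yeast evolved to tolerate wood pulping liquor must give up using the sugar xylose. But lines evolved with yeast extract can do both. On cheap minerals alone, cultures probably stall before they get to the xylose, so its use is never selected.

I could have misjudged the skin yeast Malassezia too. A strain that barely makes pigment from tryptophan on plain Tween agar can brown well on other bases. Missing sulfur is a possible reason, though unproven. Both times I'd have blamed the organism for a limit that seems to originate in its food.

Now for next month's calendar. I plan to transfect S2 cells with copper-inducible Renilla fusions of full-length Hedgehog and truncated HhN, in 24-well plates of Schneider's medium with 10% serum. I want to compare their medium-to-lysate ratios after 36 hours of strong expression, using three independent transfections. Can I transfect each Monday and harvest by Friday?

That timetable assumes my maintenance medium covers everything the product needs, as the minerals and the agar were assumed to. My candidate for the gap is cholesterol, and here the chemistry is known: Hedgehog uses it up during self-cleavage, and fly cells make none. Precursor left in the endoplasmic reticulum would swell my lysate readings. I'd get three consistently low ratios and say the anchor was holding back protein that had never received one.

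The evolved yeast can be returned to cheap medium, but my cells need their supplement while they produce. Serum can fall short, and extra cholesterol raises full-length cleavage and secretion without boosting HhN secretion. So I'll add 4 µL per mL of a 250× water-dispersible stock to both constructs once transfection is complete, renew it at every medium change for five days, and keep it in with the 100 µM copper sulfate. Friday is out on that schedule. I'll book nine days per round, plus a lysate blot to record the processed fraction.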